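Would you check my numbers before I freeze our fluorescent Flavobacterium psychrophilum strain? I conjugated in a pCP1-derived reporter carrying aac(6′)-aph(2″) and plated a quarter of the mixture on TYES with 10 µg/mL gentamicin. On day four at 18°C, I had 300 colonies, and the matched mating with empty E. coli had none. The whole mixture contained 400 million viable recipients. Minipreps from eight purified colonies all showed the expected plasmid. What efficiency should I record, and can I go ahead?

Colonies on a mating plate arise when recipients gain the resistance marker, or when the drug fails to stop cells that lack it. The second route can dominate when this organism is selected for tetQ on tetracycline TYES. There, hundreds of false positives may surface after six or seven days, making the raw count useless as evidence of transfer.

You selected with gentamicin, however, and your colonies arrived on day four, when real transconjugants are expected. With nothing growing from the empty donor and plasmid in every miniprep, you can take your count at face value.

A quarter of 400 million means that you plated 100 million recipients. Your confirmed fraction is eight out of eight, so the efficiency is (300 × 1) / 100 million, or 3 × 10⁻⁶ transconjugants per recipient. Record it as the result of a single mating, together with the drug concentration and scoring day. Then grow two or three of the verified clones under gentamicin and freeze them as you normally would.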